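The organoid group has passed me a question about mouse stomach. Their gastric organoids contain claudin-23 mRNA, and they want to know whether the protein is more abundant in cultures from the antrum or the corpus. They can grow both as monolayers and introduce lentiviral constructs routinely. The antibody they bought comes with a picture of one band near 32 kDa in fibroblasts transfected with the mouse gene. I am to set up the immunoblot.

What catches my eye is that the supplier's picture comes from fibroblasts, whereas our cells build tight junctions from several claudins. Claudins associate, and some of their complexes survive SDS-PAGE. Looking only where the fibroblast band runs could make me report an expressed protein as missing.

Claudin-23 can appear near 130 kDa in human colonic cells, but support for that figure is limited, and plenty of native claudins run as monomers. I have no precedent for mouse stomach, so I will leave the position open.

The essential work is to let depletion pick out the band on an uncut blot. I will ask for organoids with two separate Cldn23 hairpins and a non-silencing control, verify the loss of transcript, and run their lysates side by side. My gel and transfer must retain everything from about 15 to 250 kDa, and I will image all of it. Bands that fade with both hairpins are the ones to measure. Anything unchanged despite good silencing is probably background. I also want to see staining fade at the cell junctions.

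Alongside this, I will blot claudin-free cells given individual mouse claudins, including the abundant gastric claudin-18. Those lanes show what the antibody recognizes, although they cannot locate the native band.

For the regional comparison, I will harvest at the same confluence and stage of differentiation. Maturation raises claudin-23 in intestinal cells and might do so here. I will then normalize the accepted bands to total protein and record their sizes together with how I lysed, reduced and heated the samples.

Should a high band pass, I will divide its mass by 32 to estimate the number of subunits. The estimate is loose, given possible partner claudins and the irregular migration of membrane proteins. My report will say only that the band responds to knockdown and is consistent with an SDS-stable oligomer. A change of preparation will mean checking its position again.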